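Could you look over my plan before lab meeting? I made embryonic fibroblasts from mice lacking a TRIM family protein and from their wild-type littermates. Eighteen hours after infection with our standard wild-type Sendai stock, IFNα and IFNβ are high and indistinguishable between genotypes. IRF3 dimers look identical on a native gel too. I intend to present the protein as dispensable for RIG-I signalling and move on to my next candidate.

Hold that conclusion, because wild-type Sendai can conceal a partial contribution even when induction is strong. First, infect both genotypes with your stock and established C- or V-deficient strains in parallel, at one dose and time. Include Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA as independent triggers. Next, cover what your IRF3 gel misses: measure IL-6 and IκBα transcripts for NF-κB, and follow non-α4 IFNα transcripts from early times for IRF7. Rescue any defect by restoring the protein. If everything stays normal, you can argue for dispensability in these fibroblasts.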